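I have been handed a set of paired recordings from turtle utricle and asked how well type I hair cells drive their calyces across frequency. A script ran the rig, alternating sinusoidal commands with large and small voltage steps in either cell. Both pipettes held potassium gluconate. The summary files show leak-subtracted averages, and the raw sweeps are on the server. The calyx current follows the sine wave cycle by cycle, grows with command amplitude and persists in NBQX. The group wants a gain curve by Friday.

Most people would divide response by command at each frequency and call that nonquantal gain. But that assumes a hair cell was still on the electrode. If the seal failed, each positive swing would push K+ from the pipette onto the calyx, giving a graded, time-locked current that NBQX would leave alone. The script would have carried on regardless, so I need to validate every block from its interleaved steps.

First I will open the raw presynaptic traces, because leak subtraction hides the evidence. Holding voltage divided by holding current should exceed roughly 100 MΩ. Something like −10 nA at −100 mV means 10 MΩ, nearly an open tip.

Next I will look for membrane capacity transients during ±10 mV steps around −100 mV. Current that rises as fast as the filter permits, with no transient, means the cell is gone.

Then I will plot current against offset-corrected voltage. I want nonlinear activation, with tails in the traces, whereas failure gives a straight line through the origin. Steepness cannot decide it, since a healthy cell can conduct almost as much as a bare electrode.

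Those checks count most, but the calyx offers two more. Equal jumps at onset and offset suggest the artifact, while a real response from a hyperpolarized holding potential builds gradually, drops abruptly and then decays. I will also fit the slow relaxation after the calyx's own +10 mV step. A time constant within about 10% of the evoked one adds suspicion.

These thresholds rest on limited mouse recordings, and the ejection is inferred, so I will compare early and late blocks within each pair, watching for partial failures too. Only sinusoids bracketed by passing steps go into the gain curve. Any block missing its raw presynaptic trace stays out.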